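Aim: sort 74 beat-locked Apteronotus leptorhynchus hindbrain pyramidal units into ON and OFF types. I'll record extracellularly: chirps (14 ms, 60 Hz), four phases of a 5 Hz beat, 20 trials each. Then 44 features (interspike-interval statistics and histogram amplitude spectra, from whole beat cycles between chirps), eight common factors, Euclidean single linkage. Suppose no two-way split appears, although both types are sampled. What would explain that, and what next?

ON cells fire as stimulus amplitude rises or peaks, and OFF cells as it falls or reaches its trough. With a 5 Hz beat, both produce a bout of firing every 200 ms, offset from each other by roughly 100 ms. The defining difference is therefore their phase relative to the beat.

Do the features retain that difference? Interspike intervals are unchanged when a spike train is shifted in time. An amplitude spectrum taken over whole cycles is also unchanged, because the shift affects only the phase spectrum. An ON cell and an OFF cell with similar rates, bursting and locking strength could therefore have essentially identical values for all 44 features. Compression to eight factors can lose detail, but here the essential information is gone before that step, and keeping more factors cannot restore it.

This would explain the missing split. The features describe properties such as firing rate, burstiness and modulation depth, which vary widely and overlap between the types. Single linkage can also chain groups together through intermediate cells, but changing the linkage would not recover phase. The result would not be evidence that ON and OFF cells form one continuous population.

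Next, I will reanalyse the same spikes against the recorded beat envelope, aligning all four chirp conditions to a common beat phase. For each unit, I will build a cycle histogram from the cycles between chirps and calculate preferred phase and vector strength. I expect two groups roughly half a cycle apart, with some spread from latency and phase lead. Clustering can use the sine and cosine of preferred phase, or the normalised histograms themselves. The group firing around the rise and peak will be labelled ON, and the opposite group OFF. Provided the stimulus timing is saved, no new recordings are needed.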